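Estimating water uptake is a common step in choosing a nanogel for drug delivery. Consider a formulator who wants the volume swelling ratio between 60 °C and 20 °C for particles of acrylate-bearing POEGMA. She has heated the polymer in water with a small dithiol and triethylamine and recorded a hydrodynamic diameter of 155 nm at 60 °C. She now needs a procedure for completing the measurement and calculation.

The ratio is Q = (cold diameter / hot diameter)³, but it has meaning only if the same particles exist at both temperatures. Aqueous heating can produce compact aggregates that separate into chains on cooling, apparently because little crosslinker or catalyst is enclosed. A diameter fitted to the weak remaining signal says nothing about swelling.

The measurement therefore starts with a different preparation. Make a 0.5 mg/mL polymer solution in tetrahydrofuran, and include both the dithiol, at one thiol per acrylate, and a catalytic amount of amine. Introduce it at once, drop by drop, into a threefold volume of well-stirred, salt-free water at 70 °C. Allow two hours of heating in a vented vessel under a fume hood.

Next, follow size and intensity through 60 °C, 20 °C and 60 °C. Calculate Q only if scattering stays well above background and the size change reverses. A doubled diameter then means an eightfold volume. Experience with this route is limited to one copolymer, and the objects measured may be clusters, which cryogenic electron microscopy can reveal.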